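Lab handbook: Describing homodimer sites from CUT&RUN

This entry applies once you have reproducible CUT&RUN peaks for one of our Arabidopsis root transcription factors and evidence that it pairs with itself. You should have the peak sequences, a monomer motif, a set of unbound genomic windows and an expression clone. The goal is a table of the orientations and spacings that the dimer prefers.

Steps 2 and 4 matter most. In a tightly packed dimer, one half-site may lose its resemblance to the monomer motif, hiding even the leading arrangement from a paired search.

1. Count consensus pairs by orientation and gap. Use a background that preserves monomer abundance, because frequent monomers produce chance pairs. Record negatives at overlaps and gaps of about 0–1 bp as unresolved.

2. Learn whole-site matrices de novo by high-throughput SELEX with long random inserts. Use full-length protein, since truncation can shift spacing preferences. Build each matrix from an enriched seed and its single-mismatch neighbors. Leave both halves unconstrained and allow several matrices per arrangement, so that unexpected preferences survive.

3. If SELEX is unavailable, align and orient single monomer matches and build matrices from subsets sharing enriched words at fixed offsets. Ordinary discovery undersamples long motifs. This substitute is untested, so reserve validation peaks.

4. Scan at p = 0.00001 initially, and calculate enrichment as peak hits divided by shuffled-peak hits. Change the informative bases in any altered half of a matrix and rescan. Look for a severalfold loss, because otherwise the normal half may be responsible.

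5. Score bound and unbound windows by their best match. Compare precision–recall area for monomers alone and with each dimer added, and inspect peaks with high dimer but low monomer scores. A gain supports an altered motif. Do not reject conventional dimers for adding little, as monomer scores already detect them.

6. Tabulate enriched conventional arrangements and validated altered ones with their matrices. For borrowed matrices, check whether simulated sequences selected with a looser true motif reproduce the enrichment, since overlap can mislead. Confirm dimer binding by gel shift against a single-site probe.

The supporting evidence is limited to plant MYBs, and close paralogs can differ, so repeat this for each protein.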